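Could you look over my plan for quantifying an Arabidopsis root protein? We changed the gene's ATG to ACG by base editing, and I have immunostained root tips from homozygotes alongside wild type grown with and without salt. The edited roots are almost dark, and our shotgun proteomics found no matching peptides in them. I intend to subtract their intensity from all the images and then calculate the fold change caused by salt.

Hold that subtraction until you have compared the edited roots with a null lacking the transcript. Start codon edits can leave up to about 10% of normal protein, probably from a downstream in-frame ATG, even behind many out-of-frame ones. Shotgun proteomics can miss it, and subtracting real signal would exaggerate your fold change. The figure comes from one mammalian protein, so your plants could differ either way.

1. Check by qRT-PCR whether the message persists.
2. Predict whether the next in-frame start preserves your epitope, and see whether another antibody gives the same localization.
3. Most importantly, obtain an independent whole-gene deletion, checking both locus structure and transcript loss.
4. Stain deletion (N), edited (M) and wild-type (W) roots together. Inspect the normally brightest cells at long exposure.
5. Calculate (M − N)/(W − N) from unsaturated means to estimate what remains.

If M matches N across replicates, your original plan stands. Otherwise, subtract N. Meanwhile, use a no-primary control and label the remaining signal as possible protein.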